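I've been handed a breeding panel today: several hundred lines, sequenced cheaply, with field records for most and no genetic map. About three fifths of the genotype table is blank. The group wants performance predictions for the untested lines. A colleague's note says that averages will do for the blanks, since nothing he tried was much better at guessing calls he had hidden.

Going straight to averages would mistake poor call recovery for poor trait prediction. With this many blanks, median recovery R² can sit near zero, yet this is where random forest imputation tends to help most. Perhaps faint traces of kinship accumulate over markers. So I'll impute all lines together without phenotypes, keep the fractions, and run GBLUP on both that table and the mean-filled one, using the same repeated folds. I can't assume a gain. For each trait, I'll keep whichever gives predictions that correlate better with withheld field records.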